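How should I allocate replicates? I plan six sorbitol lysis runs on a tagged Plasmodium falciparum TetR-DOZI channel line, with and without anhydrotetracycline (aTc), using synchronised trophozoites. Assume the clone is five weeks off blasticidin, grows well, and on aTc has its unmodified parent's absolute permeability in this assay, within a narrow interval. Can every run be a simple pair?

Best answer. Blasticidin can suppress permeability, but five weeks without it exceeds the roughly four needed.

Your baseline is a manipulated one, and those hide effects when they already lean towards the treatment. A nature video, used as a control in detachment experiments, itself makes lone viewers feel detached. Similarly, a TetR-DOZI line can grow well on aTc yet transport poorly, probably through incomplete rescue, leaving two defective arms that look equal.

That requires a shortfall against the parent, and your clone has none, so its within-line ratio cancels no defect. Go ahead with pairs. Split six independently grown cultures, match stages, and calculate permeability as the reciprocal of lysis half-time. Report the withdrawn-to-maintained ratio, with its confidence interval, as the fraction of normal activity remaining.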